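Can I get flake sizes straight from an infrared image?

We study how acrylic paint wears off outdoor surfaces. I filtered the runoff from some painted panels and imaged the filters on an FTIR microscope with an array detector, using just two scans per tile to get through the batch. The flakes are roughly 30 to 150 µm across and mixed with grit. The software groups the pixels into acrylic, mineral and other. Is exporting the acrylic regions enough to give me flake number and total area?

Those totals will probably be too small, particularly the area. Infrared spectra weaken towards particle edges, as Raman spectra do. With so few scans, margins and entire small flakes can land in "other". Patchy labelling can also turn one flake into several, which makes the count erratic.

Take the shapes from a visible darkfield image instead. Apply a light blur and a local threshold, with separate passes for large and small flakes. Adjust it until count, area and summed Feret diameters agree with several fields you have traced yourself, and inspect missed and spurious objects separately. If flakes touch, filter less runoff.

Then collect one longer spectrum well inside each object, adding enough scans for a clear library match. Report the number confirmed as acrylic and their summed optical area. If you detect N objects and can only measure a random n, multiply both totals by N/n.

The evidence across instruments is mixed, so test your own. Overlay the two images, rejoin split flakes, remeasure unlabelled ones, and calculate what fraction of the confirmed optical area was mapped.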